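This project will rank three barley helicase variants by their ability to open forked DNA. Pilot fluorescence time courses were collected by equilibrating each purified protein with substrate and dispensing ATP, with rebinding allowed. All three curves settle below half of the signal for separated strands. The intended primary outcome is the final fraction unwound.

Before ranking, we will test whether the endpoints depend on reagent sequence, since a roughly twofold procedural loss could masquerade as limited ability. Each variant, even if monomeric, will receive two treatments: five minutes with DNA followed by ATP, and five minutes with ATP and magnesium followed by DNA. Temperature and final composition will match. We will fit exponentials and report total amplitudes, rates and rankings separately for each treatment. Transfer of this effect to barley proteins is uncertain. Where treatments agree, we will assess strand reannealing, enzyme decay and ATP loss.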